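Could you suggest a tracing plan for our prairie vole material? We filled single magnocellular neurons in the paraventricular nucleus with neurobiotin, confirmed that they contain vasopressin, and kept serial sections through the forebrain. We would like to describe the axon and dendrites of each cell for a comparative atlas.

Follow every process from the soma and proximal dendrites to its end before naming it, and keep going after you find an axon. In rats, these cells can have several axon-like processes, which are easily mislabeled as dendrites. That evidence is thin, so let your tracings decide whether voles do too. Look for a course toward the pituitary, vGluT2 content, long stretches of constant diameter, or extensive fine beaded branching. Tally independent origins, collaterals and ambiguous beaded twigs separately. Search past myelinated tracts where label disappears, and mark bridged gaps as inferred.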